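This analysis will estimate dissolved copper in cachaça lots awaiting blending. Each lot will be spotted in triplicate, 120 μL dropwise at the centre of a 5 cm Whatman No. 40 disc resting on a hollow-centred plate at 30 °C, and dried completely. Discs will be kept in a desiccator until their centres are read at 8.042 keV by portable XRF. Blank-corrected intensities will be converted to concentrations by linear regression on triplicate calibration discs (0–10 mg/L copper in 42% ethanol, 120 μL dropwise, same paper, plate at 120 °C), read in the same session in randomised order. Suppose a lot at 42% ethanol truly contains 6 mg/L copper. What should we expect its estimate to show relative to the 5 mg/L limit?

A copper ion landing on the paper travels outward with the liquid until it binds to a fibre or the solvent disappears. Its final position matters because the spectrometer reads only the copper within a small central area, rather than everything on the disc.

On a calibration disc over the 120 °C plate, each drop evaporates quickly. The ion has little time to travel, and successive drops build a compact deposit near the centre. On a sample disc at 30 °C, the paper is still wet when the next drop arrives. Fresh liquid pushes the ion outward, and 120 μL is enough to wet much of a 5 cm disc. Over the following minutes, evaporation at the margin can draw it farther out. Complete drying and desiccator storage then preserve that distribution. No copper has been lost, but less of it lies under the beam.

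A 6 mg/L lot needs to lose only about 17% of its relative signal to read below 5 mg/L. For an even deposit larger than the beam, a spot just 10% wider would do that. As a rough illustration, spreading over 3 cm instead of 2 cm would give about 2.7 mg/L. Binding to cellulose could hold some copper near the centre, but that binding is limited in a mildly acidic spirit and is unlikely to cancel so large a difference in drying. Blank correction and randomised reading cannot fix the mismatch, and both the calibration line and the triplicates could look excellent.

The estimate should therefore be biased low, probably below 5 mg/L, falsely passing a lot that exceeds the limit. The exact value depends on drop timing and beam size. Lots and standards should be spotted at the same plate temperature and pace, preferably at 120 °C for sensitivity, with a 6 mg/L check solution treated identically.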